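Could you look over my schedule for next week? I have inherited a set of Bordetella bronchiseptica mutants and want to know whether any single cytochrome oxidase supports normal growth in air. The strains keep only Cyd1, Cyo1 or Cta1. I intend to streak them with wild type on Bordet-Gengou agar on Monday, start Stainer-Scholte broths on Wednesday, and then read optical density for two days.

The change that matters most is to add a passage on Stainer-Scholte agar. Taken directly from Bordet-Gengou, the Cta1 strain is likely to sit in broth without growing, and you would dismiss an oxidase that can support nearly normal growth.

On Monday, streak the Cta1 strain, which needs about 72 hours at 37°C. Streak the others on Tuesday, and pour plates of your complete broth recipe plus 1.5% agar.

On Thursday, transfer every strain to those plates so that their histories match. Watch for pickable colonies over the weekend.

Once they appear, grow at least three single-colony starters per strain, then dilute to an OD600 of 0.1. Take viable counts alongside your readings, because after about 30 hours cells die with little change in turbidity.

Support for the extra plate is limited to an unexplained observation in one Cta1-only background. Check yours by running equal inocula from both agars side by side. Failure from both would suggest a true broth defect. If the passage works, sequence that culture against its parent to look for secondary mutations.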